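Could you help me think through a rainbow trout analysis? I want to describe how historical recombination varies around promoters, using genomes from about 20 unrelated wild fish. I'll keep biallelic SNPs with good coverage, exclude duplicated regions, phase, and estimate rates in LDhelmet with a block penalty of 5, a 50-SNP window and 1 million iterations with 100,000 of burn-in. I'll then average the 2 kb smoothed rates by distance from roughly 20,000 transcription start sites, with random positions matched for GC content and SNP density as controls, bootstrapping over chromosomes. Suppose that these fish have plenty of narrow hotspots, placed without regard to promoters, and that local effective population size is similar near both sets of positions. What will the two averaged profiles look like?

I start from what LDhelmet estimates, which is the population recombination rate, proportional to effective population size times the crossover rate. With similar effective size around both sets of positions, that factor cancels. Hotspots placed independently of promoters will fall at all distances from them, so averaging over 20,000 sites should smear out even very sharp peaks.

What else differs between promoters and controls? They can have distinctive base composition and diversity, and sparse SNPs make it harder to resolve hotspots. Phasing errors and the block penalty also distort local rates. But both sets come from the same map and are matched for GC and SNP density, so most of that error really should be shared. Matching only at the centre could leave small differences in the flanks, which I can check by plotting SNP density against distance. To create a convincing promoter peak, the leftover bias would have to be strong and consistently aligned with start sites, and I see little reason to expect that after this matching and the removal of duplicated regions.

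I also wonder whether a million iterations is enough for convergence. Incomplete mixing could alter individual hotspot heights, but that run-to-run noise has no reason to line up with promoters and should mostly average away. Any general pull towards the prior would affect both sets similarly. A few extreme estimates could produce bumps, though these would come with wide chromosome bootstrap intervals.

I expect two essentially flat, overlapping profiles near the genome-wide mean for comparable sequence, with small wiggles and a difference consistent with zero. There should be no promoter-specific peak or trough. Their level will exceed the typical rate between hotspots because the mean includes the hotspots, so flat profiles are entirely compatible with a very spiky underlying map.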